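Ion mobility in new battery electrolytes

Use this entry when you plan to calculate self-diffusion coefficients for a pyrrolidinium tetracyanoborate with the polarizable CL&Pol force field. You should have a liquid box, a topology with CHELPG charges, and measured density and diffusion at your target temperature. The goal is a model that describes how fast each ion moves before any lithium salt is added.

1. Prepare a second topology with atomic dipole moment corrected Hirshfeld (ADCH) anion charges. In CL&Pol phosphonium tetracyanoborates at 298 K, CHELPG gives aggregation-prone anions and severalfold sluggish diffusion, despite correct cation rankings. ADCH matches experiment there when only cation–anion Lennard-Jones well depths are scaled.
2. Run both topologies with everything else identical, including the scaling, because that behavior may or may not extend to pyrrolidinium salts.
3. Compare diffusion coefficients. A severalfold gap means that the charges matter here.
4. Keep whichever set better reproduces your measured density and diffusion.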